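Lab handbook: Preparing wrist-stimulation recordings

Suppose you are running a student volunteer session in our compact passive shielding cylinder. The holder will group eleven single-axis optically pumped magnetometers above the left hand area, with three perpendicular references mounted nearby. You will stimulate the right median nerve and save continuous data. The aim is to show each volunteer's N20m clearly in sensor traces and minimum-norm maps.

1. Notch, band-pass, drop bad channels and regress out the references to reduce interference.
2. Before epoching, give one copy first-order homogeneous field correction, which removes whatever looks uniform across sensors. Match channels, trials and inverse method so the comparison is fair.
3. Find each volunteer's best sensor and source signal-to-noise ratio (SNR) in both copies: |peak mean − baseline mean| / baseline standard deviation. Amplitude misleads, because correction roughly halves the sensor response while generally improving SNR.
4. Retain the correction if SNR generally improves and peaks plausibly across volunteers. Report both for mixed results; otherwise drop it.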